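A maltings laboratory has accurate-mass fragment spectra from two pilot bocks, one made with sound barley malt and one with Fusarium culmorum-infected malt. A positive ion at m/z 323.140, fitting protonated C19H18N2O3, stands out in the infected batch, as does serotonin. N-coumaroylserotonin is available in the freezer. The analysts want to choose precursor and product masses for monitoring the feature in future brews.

A precursor mass counts all the atoms in an amide, whichever half holds them. Collision breaks the amide bond, commonly leaving a charged acyl group and a neutral amine. It follows that amine mass = precursor m/z − acyl m/z.

For coumaroylserotonin, this gives 323.139 − 147.044 = 176.095. Now transfer one oxygen, 15.995 Da, from the acyl half to the amine. The equation becomes 323.139 − 131.049 = 192.090. The precursor is unchanged, but the acyl ion is now cinnamoyl. Either compound could accompany serotonin, and their spectra can look broadly alike, yet a quadrupole set to 147.04 rejects the cinnamoyl ion.

The product mass must therefore come from the bock's own spectrum. Cinnamoyl is the starting expectation for this kind of beer, although the evidence is narrow. If the spectrum agrees, optimize 323.1 → 131.05 on the extract. Cinnamoyl loses CO and then acetylene, giving 103.05 and 77.04 as candidate qualifiers. Spike in the freezer standard, whose separate peak at 323.1 → 147.04 would exclude coumaroylserotonin.

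Subtraction cannot locate oxygen within the amine, so report relative responses for a putative oxygenated cinnamoyl-serotonin derivative.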